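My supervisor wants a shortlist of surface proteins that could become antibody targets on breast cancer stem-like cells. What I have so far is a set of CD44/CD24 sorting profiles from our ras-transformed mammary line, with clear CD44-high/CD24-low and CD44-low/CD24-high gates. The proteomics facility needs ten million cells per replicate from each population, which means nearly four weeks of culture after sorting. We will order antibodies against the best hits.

Ordinarily one would bulk up these cells in mammosphere medium for fear that serum will switch their state, but on adherent plastic that choice undermines the comparison. Within about 14 days, the stem-like flask can contain CD44-low/CD24-high epithelial cells, even after an excellent sort, and the non-stem flask can be dead. Real protein differences would be diluted, and I would have no matched reference. Enrichment in floating spheres is no reassurance, since it largely reflects the loss of non-stem cells.

My first task is a two-week pilot of both fractions in the media I am considering, watching survival, surface markers and cell shape. Results vary among labs, and the support comes from one model. Nor can I credit serum alone, because the recipes differ in several ingredients.

Unless that pilot argues otherwise, I'll collect both gates at over 99.5% purity and grow them as attached cultures in complete medium. This is the decision that matters most. The base is DMEM:F12 at 1:1, with foetal calf serum at 10%, EGF at 10 ng/mL, insulin at 10 µg/mL and hydrocortisone at 0.5 µg/mL. I'll include penicillin/streptomycin, but use 1 µg/mL puromycin only after confirming resistance. Both identities can last roughly a month this way, so I'll harvest within that window, letting cell counts guide plating density and passage timing.

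Once a week and at harvest, I'll repeat the flow panel with parental cells to place the gates. Stem-like flasks should retain their mesenchymal shape, express vimentin and lack cytokeratin 14. Cobblestone patches or creeping CD24 would send me to inspect the medium before rebooking the sorter.

Finally, I'll put a separate sample in ultralow-attachment 96-well plates, 5,000 cells to a well, and dissociate and replate it seven days later. I expect new spheres from the stem-like cells and only small clumps from the others. Only batches passing these checks will contribute to the antibody shortlist.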